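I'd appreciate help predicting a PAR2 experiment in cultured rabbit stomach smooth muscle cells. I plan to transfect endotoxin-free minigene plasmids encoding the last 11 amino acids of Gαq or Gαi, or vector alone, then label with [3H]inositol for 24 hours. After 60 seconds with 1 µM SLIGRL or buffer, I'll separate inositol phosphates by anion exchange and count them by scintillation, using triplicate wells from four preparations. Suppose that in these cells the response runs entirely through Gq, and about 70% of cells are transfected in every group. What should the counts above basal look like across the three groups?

Let's follow the cells through the procedure. Plasmid and transfection reagent can stress them and reduce labelling, but the vector group shares that exposure, and endotoxin-free DNA removes one inflammatory stimulus. Tracer inositol should not disturb signalling. Any trypsin used for passaging cleaves PAR2, but the receptor has at least the labelling day to recover. Buffer addition may disturb the cells slightly, which we subtract as basal, and 60 seconds leaves little time for SLIGRL breakdown. Extraction and anion exchange treat all groups alike, as does salt quenching during counting. None of these selectively imitates Gq blockade.

Next we have the peptide itself. Could any foreign 11-residue peptide dampen signalling? To confuse us, it would have to remove a large part of the response, yet such a small product imposes little burden, and these tails compete for receptor binding in a sequence-dependent way. The Gαi construct also tests this directly, since a general effect would lower both minigene groups. PAR2 might bind the Gαi tail somewhat, but substantial interference with Gq is unlikely given the usual selectivity of these constructs.

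Finally, we count the whole well, where 30% of cells are untransfected and respond normally. If all cells contribute similarly, complete blockade in the rest leaves 30% of the response. If blockade within transfected cells is 80%, we retain about 44%.

Setting vector counts above basal at 100%, we should therefore expect the Gαi group near 100% and the Gαq group at roughly 30–45%. For example, 1,000 counts above basal with vector would correspond to about 1,000 with Gαi and 300–450 with Gαq, subtracting each group's own buffer value. That remainder is what we expect from incomplete transfection and blockade, and it does not imply a second G protein.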